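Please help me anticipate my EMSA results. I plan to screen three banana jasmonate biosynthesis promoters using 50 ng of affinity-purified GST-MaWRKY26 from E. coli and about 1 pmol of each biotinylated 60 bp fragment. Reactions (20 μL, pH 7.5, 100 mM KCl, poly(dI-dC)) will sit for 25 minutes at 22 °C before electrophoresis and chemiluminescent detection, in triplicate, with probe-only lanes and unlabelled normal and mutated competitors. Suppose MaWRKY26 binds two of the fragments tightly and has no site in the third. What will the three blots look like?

Let's count molecules first. If the fusion is roughly 80 to 90 kDa, 50 ng is about 0.6 pmol, or 30 nM, against 50 nM probe. That is a lot of probe for a chemiluminescent EMSA, and only part of a bacterial preparation will be active. Could we miss the shift? Tight binding at these concentrations puts most active protein on DNA, so even 10% activity gives roughly 60 fmol of complex. Detection reaches a few femtomoles, so the preparation would have to be almost dead. The excess probe limits the fraction shifted, but we should still see it.

Could the third fragment shift anyway? GST has no appreciable DNA affinity, and with 100 mM KCl, poly(dI-dC) and so little protein, nonspecific complexes should be faint at most. GST dimerisation might alter mobility or add a slower band on the true targets, but it will not create a site.

So we expect two blots with a clear retarded band above a strong free-probe band. The shift should fade with unlabelled normal competitor and largely persist with competitor whose binding sites are mutated. With this much probe, a hundredfold excess means 100 pmol of competitor. The third blot should show only free probe in every lane, as should all the probe-only lanes. Short exposures will help keep the heavy free-probe signal from spreading over the shifts.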